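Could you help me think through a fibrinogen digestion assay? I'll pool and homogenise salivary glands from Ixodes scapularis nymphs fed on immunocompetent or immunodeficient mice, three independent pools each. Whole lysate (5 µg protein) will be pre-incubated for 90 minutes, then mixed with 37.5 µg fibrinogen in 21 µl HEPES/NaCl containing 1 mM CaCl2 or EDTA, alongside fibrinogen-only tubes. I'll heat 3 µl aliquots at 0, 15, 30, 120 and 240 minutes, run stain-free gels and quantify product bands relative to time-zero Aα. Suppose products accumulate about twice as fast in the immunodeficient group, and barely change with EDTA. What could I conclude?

You could conclude that glands from nymphs fed on immunodeficient mice have about twice the fibrinogen-cleaving activity per microgram of protein, provided the difference is consistent across your three pools per group. Taking your EDTA result to mean that the bands stay near their starting levels, the activity depends on divalent metal ions, consistent with metalloproteases.

Stain-free gels also detect lysate proteins, so I considered whether these could be mistaken for products. Each 3 µl aliquot holds roughly 5.4 µg of fibrinogen but only 0.7 µg of lysate, spread over many bands. Even a prominent lysate band would already be present at time zero, adding a small starting offset, and would not explain products building up over four hours at twice the rate. Your fibrinogen-only tubes cover spontaneous breakdown.

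Compare slopes over the early, roughly linear time points, using each pool as one replicate. The twofold difference describes total activity, which could reflect more enzyme, more active enzyme or less inhibitor in the glands.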